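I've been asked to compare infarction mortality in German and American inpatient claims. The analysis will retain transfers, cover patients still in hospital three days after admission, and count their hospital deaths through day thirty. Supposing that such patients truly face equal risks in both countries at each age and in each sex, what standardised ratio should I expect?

These files hold only those who passed an entry step, and losing a small, special portion can distort a comparison. In crabs, tearing off one hormone-rich scrap of an organ during dissection can mimic release of almost its whole store.

The equivalent scrap here is emergency department deaths. American hospitals may bill them as outpatient visits while German hospitals normally count them as inpatients, making Germany look worse overall. They may well be missing from my American file.

But to bias my ratio, they would have to belong in my cohort, and nobody who died on arrival is a patient three days later. Restoring them would change neither numerator nor denominator. I expect a ratio near one, within sampling error. I'll divide deaths by eligible cases, standardise as usual, and label the result as mortality among patients still hospitalised on day three.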